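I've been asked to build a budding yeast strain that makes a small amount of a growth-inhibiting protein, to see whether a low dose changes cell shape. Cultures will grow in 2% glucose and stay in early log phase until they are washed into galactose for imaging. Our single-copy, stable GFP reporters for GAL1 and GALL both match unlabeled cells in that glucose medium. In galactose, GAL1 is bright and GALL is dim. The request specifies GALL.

Readings like these arise because glucose represses both promoters through Mig1, on top of Gal80's inhibition of Gal4. They would mislead me if the cells passed through raffinose before induction. With Gal80 alone in charge, GALL leaks more than GAL1 despite its roughly 50-fold lower induced output, probably because it retains only half of a pair of Gal4 sites.

These cultures, however, stay in plentiful glucose right up to the wash. The reporters are stable, single-copy and measured in that same medium, so I already have the relevant off-state comparison. Low expression is also the purpose of the experiment. GALL is a good fit, and I'll use it as requested.

I'll integrate the construct, verify one copy and maintain the strain on glucose. As usual, I'll score cell shape and growth before the wash and in an uninduced control at the end. I'll allow for the lag in induction after glucose and follow individual cells, since GALL output fluctuates and may not be sustained. Nothing here calls for another promoter.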